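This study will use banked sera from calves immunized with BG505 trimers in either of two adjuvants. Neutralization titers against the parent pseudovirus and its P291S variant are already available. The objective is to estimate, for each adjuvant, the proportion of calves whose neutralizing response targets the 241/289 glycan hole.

No calf will count as a hole responder on P291S loss alone. That substitution also blocks C3/V4 antibodies and could inflate the endpoint. Evidence for this is limited and comes from guinea pigs, so we will tabulate how often the fuller panel changes our assignments.

Sera will be retested against the parent, separate S241N, P291S and T465N variants, individual 339, 363 and 392 glycan deletions, and 357–360 and 396 mutants. Hole-specific and broadly neutralizing antibodies will serve as controls. Loss will mean that 100 × mutant ID50 / parent ID50 is under 50%, with a lower threshold if replicates vary nearly twofold.

Assignments will follow these rules.

- S241N loss with C3/V4 mutants largely tolerated will count as hole-directed, subject to footprinting to exclude fusion-peptide responses.
- Loss at 357–360 or 396 will count as C3-region.
- C3-region sera requiring glycans 339/392 and tolerating S241N will be called C3/V4-like.
- C3-region sera sensitive to T465N but neither other knock-in will provisionally be called C3/465, since this separation is unvalidated.
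- Mixed patterns will be scored by component, and isolated P291S loss will remain unresolved.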